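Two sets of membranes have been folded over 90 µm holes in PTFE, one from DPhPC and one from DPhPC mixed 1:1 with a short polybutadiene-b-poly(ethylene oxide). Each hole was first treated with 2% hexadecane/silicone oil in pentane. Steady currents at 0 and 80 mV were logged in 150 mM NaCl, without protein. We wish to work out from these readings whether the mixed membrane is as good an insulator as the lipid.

Each steady reading arises from an instrument offset plus ions crossing the membrane or passing its edge. Parallel conductances add, so I(V) = I(0) + V(G_membrane + G_edge). Subtracting the offset gives G = [I(V) − I(0)]/V, which measures only their sum.

The edge rests on oil left after the pentane evaporates. That oil could affect the seal or the molecular packing, so G belongs to a pairing of membrane and oil. A shared pretreatment cancels from a comparison only if it affects both membranes equally. Here it reportedly does not, since silicone oil makes the hybrid leak and spares DPhPC.

To isolate that effect, define D = G(mixed oil) − G(hexadecane) for each composition, averaging several independent membranes per condition. Obtain the second term on silicone-free equipment treated with 4% v/v hexadecane in pentane. A clearly positive D for the hybrid, with D near zero for DPhPC, indicates incompatibility. It must be measured because the existing evidence gives neither magnitude nor mechanism.

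Judge insulation from the hexadecane values, aiming below 0.1 nS, or 8 pA at 80 mV, with capacitance confirming a thin membrane.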